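If a score rises with some incidental trait, then groups rich in that trait will seem to have whatever the score claims to measure. Take tests of learning to ignore a distraction that keeps appearing in one place. People who are more distracted to begin with have more to suppress, and so get larger learning scores. Before calling them better learners, you must ask whether distractibility alone would have picked them out.

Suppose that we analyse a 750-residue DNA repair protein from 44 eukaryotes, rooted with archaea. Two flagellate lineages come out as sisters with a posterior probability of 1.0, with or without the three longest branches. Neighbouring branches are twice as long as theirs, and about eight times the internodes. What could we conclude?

Notice that our high scorers again differ from the field in a second quantity, and if it contributes, their score overstates the case. Posterior probability corresponds to the learning score, kinship to learning, and slow change to distractibility. That last match comes from knowing trees, since the analogy couldn't supply it. Faster lineages attract each other, and the slow ones are probably then grouped by default, through ancestral residues. Our flagellates might each have their true sister elsewhere.

Even perfect support may thus mark only the least diverged sequences, so we need a ranking that owes nothing to this tree. Count unique substitutions at highly conserved columns. Record where parsimony puts each of 100 random sequences, which gravitate to divergent branches. Take away groups attracting at least 5%, and repeat for approximately four rounds. If the flagellates keep coming last, especially with the next slowest lineage as their sister, report that the grouping cannot be separated from artifact without independent evidence.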